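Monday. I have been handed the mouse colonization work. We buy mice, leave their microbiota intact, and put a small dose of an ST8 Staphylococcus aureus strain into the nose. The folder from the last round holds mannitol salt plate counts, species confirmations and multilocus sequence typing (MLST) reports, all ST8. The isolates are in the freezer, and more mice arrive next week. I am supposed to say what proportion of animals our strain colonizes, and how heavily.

The usual thing would be to call every ST8-positive mouse a success, but that would also count mice that arrived with their own ST8. MLST reads just seven conserved genes, and residents need not belong to a distinctive mouse lineage. If they keep our strain out, I could report complete colonization without having recovered it once.

So what I need most is finer typing. I will sequence the spa repeat region from recovered colonies, beside our stock and any residents, and check that it actually separates them. A different type points to another strain. A match supports ours, but if residents share the type I need whole genomes or a validated strain-specific marker. That also goes for the frozen isolates, since I have no baseline for those mice. Until then, the last round reads "ST8 carriage, origin unconfirmed."

Next week I must take nasal and fecal cultures from the live animals before dosing, and freeze any isolates. Every shipment gets this, however clean the previous one was. Cages with carriers will be excluded or kept and analyzed apart, since failure there would not show that the dose fails in noncarriers. Screening can miss carriage, so I also want sham-dosed mice from the same shipment in their own cages. They should stay negative. Mismatches that cluster by cage or delivery would suggest prior carriage.

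How many colonies? With n random picks, I miss a strain at frequency f with probability (1 − f)^n. Fourteen per mouse catch a 20% minority about 95% of the time. Selective plates could find rarer cells, provided I show that residents cannot grow on them.

I will report the proportion of mice with confirmed inoculum, and burden as total colony-forming units times the matching fraction of typed colonies.

The evidence for ST8 residents is incidental and from one facility, exclusion was inferred, and these safeguards are not a validated protocol. My own arrival cultures will show what our mice bring in.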